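# Estimating whale trophic position from amino acid δ15N

When you estimate a marine mammal's trophic position (TP) from amino acid δ15N, the usual glutamic acid–phenylalanine (Glu − Phe) equation can place it far too low. In Norwegian killer whale skin, it gives about 2, roughly two levels short. A proline–phenylalanine (Pro − Phe) equation gives plausible values there.

## Why it happens

The Glu − Phe gap probably widens less per trophic step than assumed, partly through enrichment of phenylalanine itself. The proline equation changes both the amino acid and the constants, so its success belongs to that whole package. One possible explanation is that proline is less sensitive to diet quality. Another is that the constants happen to suit this species and tissue.

## What to do

Results differ between labs. The proline equation can misrank species, and in killer whale teeth it can put mammal-eaters below fish-eaters. Check it first in your own species, population and tissue.

1. Choose animals of known diet, ideally from two contrasting groups. Their expected TP is one plus the diet-weighted mean prey TP.
2. Calculate **TP = 1 + (Pro − Phe − 3.1)/4.5**, using these constants before trying others.
3. Calculate the usual TP = 1 + (Glu − Phe − 3.4)/7.6 alongside it. Compare both with the groups' expected levels and order. A match in one group supports only the level.
4. Propagate the uncertainty in the proline constants (3.1 ± 1.7‰ and 4.5 ± 2.2‰). Expect a standard deviation of about 1.5 levels near TP 4.

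## How far it reaches

In Norwegian killer whale skin, expect group means within about half a level of diet-based expectations, which themselves rest on assumed diets. Fish-eaters come out high, and TP alone does not separate them from occasional mammal-eaters. Compare animals only within one population and tissue.

Threonine is not a dependable fallback, as it does not track diet in these whales' skin. If TP misses modest dietary differences, first try clustering multi-amino-acid profiles, checked against known diets.

## When the usual approach is still right

In these whales' skin, Glu − Phe correctly ranks frequent mammal-eaters above fish-eaters but misses occasional mammal-eaters. In North Pacific killer whale teeth, the order reverses. Bulk δ15N gives the Norwegian whales plausible TPs using their known main prey (herring, TP 3) as baseline together with a 1.57‰ enrichment factor.

## The decision

If the proline equation matches both level and order, use it for that population and tissue. If it matches only order, use it as a relative index. If it misranks the groups, do not rely on it.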